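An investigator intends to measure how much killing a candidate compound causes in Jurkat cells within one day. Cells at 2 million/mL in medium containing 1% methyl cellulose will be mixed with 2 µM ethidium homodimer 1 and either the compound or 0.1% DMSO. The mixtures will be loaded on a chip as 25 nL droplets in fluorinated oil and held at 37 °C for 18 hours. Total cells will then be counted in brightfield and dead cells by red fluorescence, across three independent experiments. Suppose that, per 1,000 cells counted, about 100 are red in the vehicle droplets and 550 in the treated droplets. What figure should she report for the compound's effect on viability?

The counts give me 90% viability with vehicle and 45% with compound, so I want to know whether anything in the droplets distorts that comparison.

My first thought is the ethidium homodimer, since a DNA-binding dye present for 18 hours could harm cells or slow division. However, it is large, highly charged and excluded by intact membranes, so at 2 µM it reaches DNA essentially only in cells that are already dead. It is also in both arms, and the 10% vehicle death caps its toxicity alone at a modest level. To explain another 45 percentage points, it would need a strong interaction with the compound, which nothing here suggests.

Next I consider starvation. Each droplet holds about 50 cells, with the same medium per cell as a dense flask culture, and fluorinated oil carries oxygen well. That should suffice for 18 hours, and the healthy vehicle cells agree.

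I also wonder about division enlarging the vehicle denominator. Even a full doubling would only mean that the 10% dead corresponded to 20% of the starting cells, far short of the treated figure. Growth arrest alone cannot explain this result.

She should report that the compound reduced viability by about 50% relative to vehicle at 18 hours, since 45 divided by 90 is 0.50. Alongside it, she should give the raw viabilities of 90% and 45%, an absolute drop of 45 percentage points, and state that viability was measured by membrane integrity.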